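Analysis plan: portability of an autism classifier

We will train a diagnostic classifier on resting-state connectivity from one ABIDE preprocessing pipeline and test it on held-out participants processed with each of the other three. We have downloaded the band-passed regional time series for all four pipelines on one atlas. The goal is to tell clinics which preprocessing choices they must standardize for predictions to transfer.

Before training anything, we will download the unfiltered series too and compute each participant's maximum absolute difference from the filtered series, within every pipeline. ABIDE's NIAK variants are copies of one another, whereas the remaining pipelines carry a real band-pass. Accepting the labels could lead us to blame lost accuracy on NIAK's motion handling when filtering also differs.

Because releases can change, we will confirm the status of our own files. Spectra computed with site-specific repetition times should show strong suppression above 0.1 Hz wherever filtering occurred. Low power below 0.01 Hz is insufficient evidence, as drift removal produces it too.

We will rebuild all features from unfiltered series using one 0.01–0.1 Hz filter and z = arctanh(r). With participant splits held fixed, we will report pipeline gaps in connectivity and accuracy for both the supplied and the rebuilt features.

Matching is expected to move network connectivity by only a few hundredths in z, so a large gap will probably persist. Its effect on accuracy is unknown. We will recommend standardizing any other step only after varying that step alone.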